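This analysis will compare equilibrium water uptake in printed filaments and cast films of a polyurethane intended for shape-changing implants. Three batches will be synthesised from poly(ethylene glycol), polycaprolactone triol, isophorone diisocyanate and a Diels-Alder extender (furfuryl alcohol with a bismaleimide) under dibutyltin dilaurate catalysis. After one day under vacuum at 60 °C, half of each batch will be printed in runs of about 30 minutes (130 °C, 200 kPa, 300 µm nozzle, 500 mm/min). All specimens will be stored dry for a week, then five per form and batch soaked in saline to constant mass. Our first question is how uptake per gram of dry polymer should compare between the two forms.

The printed half spends about 30 minutes at 130 °C with residual tin catalyst present, which raises the question of thermal degradation. That temperature opens the furan-maleimide adducts, as intended for flow, but aliphatic urethanes generally need roughly 200 °C to break down quickly. Tin lowers that threshold somewhat, yet the exposure is short and vacuum drying removes most of the water needed for hydrolysis. Backbone damage should be too slight to shift swelling appreciably, and a week of storage gives the adducts time to reform in this flexible network.

Both forms will therefore have the same PEG content and a similar crosslink density, which together set equilibrium uptake. Differences in thickness affect the rate of swelling, and soaking to constant mass removes that effect.

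Uptake will be calculated as blotted wet mass minus dry mass, divided by dry mass, and compared within each batch, with the three batches as the independent replicates. We expect filaments and films to take up essentially the same amount of water per gram.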